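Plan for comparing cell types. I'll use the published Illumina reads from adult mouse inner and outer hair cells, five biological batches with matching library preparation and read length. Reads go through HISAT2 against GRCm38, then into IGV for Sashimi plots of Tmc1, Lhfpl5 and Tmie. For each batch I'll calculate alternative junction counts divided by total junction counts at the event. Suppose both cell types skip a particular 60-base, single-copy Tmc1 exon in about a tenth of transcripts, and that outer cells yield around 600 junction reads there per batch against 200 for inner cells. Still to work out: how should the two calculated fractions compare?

Let's follow a Tmc1 transcript. It is spliced in the nucleus and exported, and then its cell is dissected out, loosened from its neighbours and left waiting for collection. The cell may be stressed, and outer hair cells are particularly fragile. Could the isoform ratio shift before lysis? That would require substantial new synthesis or selective decay during the wait. Most of the message is already spliced, and losing 60 bases preserves the reading frame, so we expect no preferential nonsense-mediated decay. General degradation should cost us both forms about equally.

Now our transcript becomes reads. Could HISAT2 invent the skipping junction? Short overhangs and repeated sequence can mislead an aligner, but here we have a single-copy exon and a junction joining two established splice sites. We would need dozens of false reads per outer-cell batch to rival the real signal, which is unlikely. Matching preparation and read length also make any small mapping bias similar in both cell types. We can check for unique alignments with good overhangs in IGV.

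Then we count. A skipping transcript offers one junction, while an including transcript offers two. If we sum all three junctions, 10% skipping becomes 0.1 divided by (0.1 + 1.8), or about 5.3%. That changes the scale equally for both cell types. Averaging the two inclusion counts before forming the ratio recovers about 10%.

So the two fractions should agree within sampling noise, at about 5% with all junctions summed or 10% after correction. With the raw totals, we expect roughly 32 skipping reads out of 600 and 11 out of 200, giving rough per-batch counting errors of 0.9 and 1.6 percentage points, with amplification and biological variation adding to those. The threefold depth difference cancels in the ratio, so inner cells will scatter more around the same average.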